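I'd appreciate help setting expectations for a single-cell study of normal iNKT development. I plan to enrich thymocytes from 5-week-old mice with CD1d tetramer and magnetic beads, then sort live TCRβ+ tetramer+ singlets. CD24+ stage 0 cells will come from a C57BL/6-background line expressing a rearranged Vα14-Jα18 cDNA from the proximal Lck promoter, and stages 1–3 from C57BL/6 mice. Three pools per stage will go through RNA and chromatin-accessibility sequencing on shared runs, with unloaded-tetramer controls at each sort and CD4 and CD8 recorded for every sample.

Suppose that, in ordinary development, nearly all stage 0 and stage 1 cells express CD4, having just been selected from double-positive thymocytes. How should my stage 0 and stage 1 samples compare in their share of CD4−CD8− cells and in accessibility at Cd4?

In normal development, Vα14-Jα18 rearranges at the double-positive stage, so newly selected cells inherit an active Cd4 locus. Your stage 0 donors differ in a way that matters, because the proximal Lck promoter turns on in double-negative thymocytes. A prerearranged α chain can then pair with TCRβ early, producing tetramer-binding cells that have not reached the double-positive stage or that bypass it. These immature cells are CD24+ and will enter your gate, where they could easily outnumber the rare normal precursors.

Their tetramer binding is real, so the unloaded control won't flag them. Shared sequencing runs won't help either, because genotype is completely confounded with stage. Use pooled wild-type thymi for stage 0, or at least compare both stages within each line.

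As planned, expect a markedly higher CD4−CD8− share and lower average Cd4 accessibility in stage 0 than in your mostly CD4+ stage 1 samples. It will look as though Cd4 opens between the stages, but the difference will come from the transgene, since wild-type samples should be similar on both measures.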